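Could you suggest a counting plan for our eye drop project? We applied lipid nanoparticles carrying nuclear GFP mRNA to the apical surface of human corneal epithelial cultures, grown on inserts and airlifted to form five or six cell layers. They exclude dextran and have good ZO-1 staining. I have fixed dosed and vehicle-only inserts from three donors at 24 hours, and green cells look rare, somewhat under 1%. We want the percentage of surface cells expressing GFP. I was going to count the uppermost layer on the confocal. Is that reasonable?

Yes, count the uppermost layer. That approach misleads in cultures meant to be one cell thick, where unpolarized cells resting on the sealed sheet can supply most of the rare positives. Your cultures were deliberately grown to five or six layers. Their superficial cells belong to the tissue and are the ones you want the drops to reach, so they belong in the count.

1. Stain nuclei, ZO-1 and a cell outline marker. Mount each membrane apical side toward the coverslip, with a spacer so that the tissue is not crushed.

2. Choose fields on a fixed grid before looking at GFP, avoiding the cut edge. Hunting for green cells would inflate the percentage.

3. Collect short stacks through the surface layers at steps of about 1 µm. Membranes ripple, so one focal plane will not follow the surface across a field. Keep acquisition settings constant.

4. Set the GFP threshold using the vehicle-only inserts, and apply it unchanged to the dosed ones. Code the files so that the scorer does not know the treatment.

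5. Mark the superficial cells with GFP hidden, using their outlines and nuclei. Then reveal GFP and record which are positive.

6. For each insert, calculate 100 × positive superficial cells / all superficial cells scored.

7. Plan enough fields to find about 100 positives per donor, which gives roughly ±20% relative counting precision. At a frequency of 0.5%, that means about 20,000 surface cells, so use tile scans and several inserts if needed. If you find none among N cells, give an approximate 95% upper limit of 300/N percent.

8. Average the inserts within each donor, then show all three donor values with their mean and range.

Describe the result as the percentage of superficial corneal cells expressing GFP at 24 hours.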